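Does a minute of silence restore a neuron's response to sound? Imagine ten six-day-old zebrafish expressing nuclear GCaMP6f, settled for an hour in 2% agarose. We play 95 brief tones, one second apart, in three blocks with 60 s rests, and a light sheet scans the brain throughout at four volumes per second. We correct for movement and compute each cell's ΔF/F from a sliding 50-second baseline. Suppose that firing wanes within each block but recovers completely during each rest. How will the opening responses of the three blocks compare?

The comparison depends on whether each block opens against the same baseline. A sliding window absorbs sustained activity, so fluorescence left from one block could raise the next block's baseline and mimic incomplete recovery. Here, however, the rest outlasts the window. A trailing 50-second window begins 10 seconds after the previous block ends, by which time nuclear GCaMP6f, with a decay time of roughly a couple of seconds, has almost returned to rest. A centred window contains 25 seconds of silence and 25 seconds of tones at every opening. That may shrink the responses, but it does so equally, provided that the recording includes enough silence before the first block.

Bleaching could also reduce later signals. However, the protocol lasts only minutes, and dividing by a local baseline cancels gradual proportional dimming. An appreciable bias would require heavy bleaching against a substantial fixed background, which is unlikely with ordinary light-sheet exposure.

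The opening responses should therefore be about equal in all three blocks, with blocks two and three rebounding from the preceding habituated level. Because the slow indicator sums tones one second apart, fluorescence may build over the first few tones before waning, so the same opening interval should be compared in each block.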